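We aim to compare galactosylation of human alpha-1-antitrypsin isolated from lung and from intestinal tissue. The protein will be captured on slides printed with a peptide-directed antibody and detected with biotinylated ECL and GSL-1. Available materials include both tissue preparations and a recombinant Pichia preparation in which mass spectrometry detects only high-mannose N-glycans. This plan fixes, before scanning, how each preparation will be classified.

Controls will be chosen by measured binding. Despite their nominal galactose specificity, ECL, GSL-1 and EEL can bind high-mannose yeast protein, and the first two may respond more strongly to it than to a galactosylated form. A Pichia-based cutoff could therefore misclassify positive tissue. Results elsewhere are mixed, so we will test our preparation against buffer-only spots for each lectin.

Negative controls will be aliquots of each tissue preparation, treated with β1-4-galactosidase for ECL or with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Mock digests will run in parallel, and removal will be verified independently. An antibody probe will confirm equal capture, and comparisons will use dilutions where signal still rises with input.

Each cutoff will be the mean of replicate digested wells plus three standard deviations. Any control well above buffer will be investigated first. A positive preparation must exceed the cutoff and lose signal on digestion.

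All preparations will also be probed with microvirin for high-mannose glycans. Where it binds, galactose lectin signals will remain ambiguous until galactosidase sensitivity or mass spectrometry resolves them.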